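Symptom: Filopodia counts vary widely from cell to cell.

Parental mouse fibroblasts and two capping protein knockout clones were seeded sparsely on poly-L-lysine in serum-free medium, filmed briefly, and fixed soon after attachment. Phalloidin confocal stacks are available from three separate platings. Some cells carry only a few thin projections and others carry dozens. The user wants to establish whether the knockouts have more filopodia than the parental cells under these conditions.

Assessment: An ordinary comparison with the parental line will answer this. Such counts can mislead when fibroblasts sit on a strongly adhesive matrix such as fibronectin, where knockouts accumulate stress fibers and focal adhesions and may show no extra filopodia. These cells were on poly-L-lysine, with no serum and little time to lay down matrix. That concern does not apply, so work with the images already collected.

Action:

1. Confirm that all three lines were imaged with matching settings, and look for saturated pixels. Knockouts can hold several times more filamentous actin, so an exposure chosen for parental cells may obscure their edges.
2. Make a maximum projection of each complete stack. A single plane misses filopodia that rise off the coverslip and adds needless scatter.
3. Code the filenames so that the scorer cannot see the genotype. Include every intact, isolated cell in the sampled fields, however few projections it has.
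4. Review the movies. Filopodia extend from the edge, whereas retraction fibers are left behind as the edge withdraws. If retraction fibers are common, take your counts from the filmed cells, where the two can be told apart.
5. Record the number of filopodia on each cell and measure their lengths from cell edge to tip, applying one scoring rule throughout.
6. Average the values for each line within each plating. Subtract the parental mean from each clone's mean for that same plating.
7. Report those differences with their uncertainty, treating the platings as the replicates. Plot the individual cells as well so that readers can see the spread.

Interpretation: A consistent excess in both clones supports the conclusion that capping protein loss increases filopodia on poly-L-lysine. If the differences lie near zero, report that no increase was detected on that surface. If only one clone differs, investigate clonal variation before crediting the knockout.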